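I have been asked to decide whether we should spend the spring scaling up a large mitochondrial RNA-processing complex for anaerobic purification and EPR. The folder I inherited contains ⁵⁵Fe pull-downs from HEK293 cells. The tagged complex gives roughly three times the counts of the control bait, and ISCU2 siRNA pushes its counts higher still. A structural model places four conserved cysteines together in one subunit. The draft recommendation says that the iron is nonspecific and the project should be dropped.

I can't cancel the project on that result. Cells short of ISCU2 import extra iron and pile it into mitochondria, where it probably forms aggregates that follow the resin. With our narrow margin, a tripled background would cover the loss of every cluster. Counts could well rise even if the model is right.

The decision needs a perturbation that leaves iron handling alone, so I will silence the cysteine-bearing subunit and keep the tag on a different one. I will transfect on days zero and three, label from day three, induce the bait on day four, and harvest on day six. An unrelated mitochondrial protein with the same tag will define background.

First I will confirm that lysate ⁵⁵Fe per milligram is similar throughout. Then I will divide resin counts by input protein and blot for bait and partners, in case the particle falls apart. A fall toward background would justify scaling up, leaving EPR to address cluster type.

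The evidence for this artifact is thin and varies between labs, so I will also count lysate and control resin after ISCU2 depletion here.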